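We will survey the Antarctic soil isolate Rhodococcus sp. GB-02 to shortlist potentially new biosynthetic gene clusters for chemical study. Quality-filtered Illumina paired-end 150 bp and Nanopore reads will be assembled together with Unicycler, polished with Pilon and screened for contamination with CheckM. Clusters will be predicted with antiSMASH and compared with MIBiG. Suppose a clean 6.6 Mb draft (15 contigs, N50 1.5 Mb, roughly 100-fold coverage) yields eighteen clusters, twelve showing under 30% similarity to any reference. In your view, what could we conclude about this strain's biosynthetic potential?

The antiSMASH similarity score reflects how many genes of a reference cluster have matches, so a cluster cut by a contig break could look falsely unfamiliar. This assembly leaves little room for that. About fifteen breaks across 6.6 Mb, with clusters of roughly 40 kb, would interrupt only one or two of eighteen clusters by chance. Repetitive synthetase genes could raise that somewhat, but with an N50 of 1.5 Mb most clusters should lie well inside long contigs, and antiSMASH flags those at edges. Fragmentation is very unlikely to explain twelve low scores.

Such a proportion is also unsurprising for Rhodococcus, whose pathways are sparsely represented in MIBiG. Low similarity means that a cluster lacks a close characterised counterpart, which is the appropriate criterion for a shortlist.

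We could conclude that GB-02 has substantial biosynthetic potential, with eighteen predicted clusters, twelve of them unlike characterised references. Those twelve are reasonable candidates for potentially new chemistry, and the ones with complete core and tailoring genes should go first into expression and structural work.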